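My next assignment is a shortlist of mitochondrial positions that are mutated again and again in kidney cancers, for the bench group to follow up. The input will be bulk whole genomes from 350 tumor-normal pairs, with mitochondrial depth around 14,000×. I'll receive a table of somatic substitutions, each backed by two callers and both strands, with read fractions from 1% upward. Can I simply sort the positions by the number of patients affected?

A recurrence ranking inherits whatever is in the call table. Tumor tables that extend to 1% can hold excess T>G changes, even at this depth and with these filters. Those might be artifacts, and if any fall repeatedly at one position, I could send the bench group after a false hotspot.

So a patient will count toward a site only if the variant is above 5% in the tumor and below 1% in the normal. I'll also remove 513–525 and 3105–3109 before sorting.

Could I use the weaker calls? Only if their spectrum supports it. I'd compare 1–5% against above 5%, strand by strand, plotting the control region on its own. Should they agree, I can go lower and confirm the leading sites in an independent library. Should T>G climb or strand bias fade, the cutoff holds. Any site we want to pursue purely for its low-level calls needs independent, error-corrected libraries first.

I'll hand over sites ranked by patients with a mutation above 5%, with that rule in the table heading.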